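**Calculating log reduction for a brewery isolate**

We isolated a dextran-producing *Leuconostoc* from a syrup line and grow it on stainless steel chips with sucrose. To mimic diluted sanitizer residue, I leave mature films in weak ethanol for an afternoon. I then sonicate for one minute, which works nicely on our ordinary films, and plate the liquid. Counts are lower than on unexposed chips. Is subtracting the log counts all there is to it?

**Best answer**

The subtraction assumes that exposed films fragment as finely as ordinary ones. Otherwise, many living cells can share a colony and inflate your log reduction.

There is reason to check. *Streptococcus mutans*, another glucan producer, can become much harder to sonicate apart after a few hours of chemical stress, seemingly because a surface lectin latches onto its matrix. Ethanol also makes it clump with dextran. That doesn't establish anything for *Leuconostoc*, but a pilot will settle it.

Sonicate chilled exposed and unexposed chips for increasing times, perhaps one to four minutes in short pulses. Photograph at least three brightfield views per sample, and divide the area in objects larger than two cells by all cell area. Note natural chains separately, and remember that deep clumps contain more than their outlines suggest.

Whichever films hold together longest determine the time for every chip. Use the minimum that disperses them, provided aggregation ends up similarly low and unexposed cells lose no viability. Calculate your log reduction from fresh counts obtained that way.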